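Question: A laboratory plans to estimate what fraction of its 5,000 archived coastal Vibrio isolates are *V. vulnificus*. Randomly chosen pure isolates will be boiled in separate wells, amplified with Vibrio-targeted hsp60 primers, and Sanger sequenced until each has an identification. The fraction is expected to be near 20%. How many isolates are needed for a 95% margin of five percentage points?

Model answer: A sample size calculation assumes an unbiased proportion, and amplification can undermine that. When different templates share a reaction and their products are counted, those recovered best take too large a share. In community hsp60 sequencing, *V. vulnificus* and *V. cholerae* can appear about twice as common as they are, possibly owing to primer affinity and their two copies of the gene.

Here, however, each isolate has its own well and counts once, however much product it yields. Amplification supplies only its name, so ordinary sampling theory holds.

The binomial formula gives n = 1.96² × 0.2 × 0.8 / 0.05², or about 246, and slightly fewer allowing for the finite archive. Identify 250 isolates, and report the observed fraction with its usual confidence interval.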